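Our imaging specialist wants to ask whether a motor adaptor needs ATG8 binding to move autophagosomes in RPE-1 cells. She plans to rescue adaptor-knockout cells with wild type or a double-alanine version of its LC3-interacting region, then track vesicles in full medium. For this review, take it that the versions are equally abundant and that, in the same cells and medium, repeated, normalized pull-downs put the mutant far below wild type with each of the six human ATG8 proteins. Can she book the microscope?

Yes, her construct suits the question. Two alanines become a trap when a weak LC3B band is taken to represent the whole family. With overexpressed LMX1B, that band conceals nearly normal binding to four paralogs, so the mutant's normal function cannot show that ATG8 is unnecessary. The safeguard is to build a deletion from one residue before the core aromatic to eight after it, and screen both mutants against all six.

Here the substitution mutant already meets the standard that screen is meant to enforce. Binding is low across the family, under the conditions she will use for imaging. A ten-residue deletion would add a chance of unrelated damage, and the smaller change would still be preferred.

She should image the two rescues alongside empty-vector cells, compare cells with similar expression, and score run length and the fraction of moving vesicles blind to construct. Confirming that the mutant still binds its motor will help her interpret any transport defect. She should book the sessions and use the mutant she has.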